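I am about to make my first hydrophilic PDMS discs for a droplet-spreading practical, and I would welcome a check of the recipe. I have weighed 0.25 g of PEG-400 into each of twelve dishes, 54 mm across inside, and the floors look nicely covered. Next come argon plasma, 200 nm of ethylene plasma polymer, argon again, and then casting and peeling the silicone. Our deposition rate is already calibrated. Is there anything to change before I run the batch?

Yes, most of that PEG has to come out. On 22.9 cm², your portion stands nearly 100 μm deep, and anything over about 50 μm is likely to yield water-repellent discs. The plasma makes a buckled skin that seems to need the floor beneath its troughs to bear the silicone. That explanation is unconfirmed, but full coverage alone is certainly no guarantee of transfer.

Start again with dry dishes, activated in Ar/O2 plasma and individually weighed. Pour about 2.3 g of PEG into each, prop them mouth downward at about 35°, and leave them under vacuum for an hour. Then weigh the residue. You want 51–77 mg, which corresponds to 20–30 μm, since each micrometre weighs about 2.57 mg in your dishes. Drops on the walls count toward the mass without adding depth. Give heavy dishes more draining time.

Your plasma sequence can stay. Take one dish through it first, and look for an unbroken matte surface before pouring PDMS. If its peeled, rinsed face wets strongly in several places, process the other eleven.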